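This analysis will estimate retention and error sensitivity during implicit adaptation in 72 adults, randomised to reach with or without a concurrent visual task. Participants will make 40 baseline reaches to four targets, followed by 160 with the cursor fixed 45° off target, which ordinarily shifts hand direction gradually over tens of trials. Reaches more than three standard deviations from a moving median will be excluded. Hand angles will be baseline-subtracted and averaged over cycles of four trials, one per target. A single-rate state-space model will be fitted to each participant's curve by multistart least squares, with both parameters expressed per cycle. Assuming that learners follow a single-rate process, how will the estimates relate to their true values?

The estimates should lie close to the true per-cycle values, with scatter for individuals but little systematic error in either group.

Under the model, each cycle's hand angle equals the previous one multiplied by retention, plus error sensitivity multiplied by the error. Because the clamp holds that error at 45°, it is worth asking whether the two parameters can be separated. They can, provided the curve bends within the period observed. The initial rise gives error sensitivity, the rate of levelling off gives retention, and the plateau equals 45° times sensitivity divided by one minus retention. Separation would fail if learning were complete within one cycle or still linear at the end. Here, learning develops over tens of trials and is followed for 40 cycles, so both the rise and the bend should be well sampled.

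Averaging four reaches roughly halves independent motor noise, the exclusion rule removes isolated lapses without flattening a gradual trend, and multiple starts guard against poor local fits. Some trade-off will remain, so a participant whose retention is overestimated will tend to have sensitivity underestimated, especially if their learning is small or noisy. With about 36 people per group, this should mainly affect precision.

The fitted values will therefore be read as estimates of retention and error sensitivity per four-trial cycle, and group differences in them as effects of the concurrent task on those parameters.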